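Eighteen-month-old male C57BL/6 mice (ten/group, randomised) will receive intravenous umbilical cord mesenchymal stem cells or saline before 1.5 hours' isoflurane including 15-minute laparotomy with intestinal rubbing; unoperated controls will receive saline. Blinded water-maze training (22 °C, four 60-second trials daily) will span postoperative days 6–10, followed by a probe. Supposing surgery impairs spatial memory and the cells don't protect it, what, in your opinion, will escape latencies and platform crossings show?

The water maze was developed for healthy rats, and it assumes that animals can see cues, swim comparably and stay warm enough to keep searching. Eighteen-month-old C57BL/6 mice generally see and swim well enough, but I wonder whether laparotomy would slow them and mimic forgetting. To lengthen latency by a third, speed would have to fall by a quarter. By day six, the isoflurane is long gone and the pain and ileus from a brief operation should have largely resolved, so that seems unlikely. Tracked speed and path length will show it directly.

I also consider chilling, since mice lose heat faster than rats. However, trials last at most a minute and all groups share the same 22 °C water, so with drying and warming between trials I expect little bias.

On your supposition, I expect latencies to start out similar and fall with training, fastest in the unoperated controls. Both operated groups should take longer on the later days and cross the former platform site less often in the probe. Cell-treated mice should look about the same as operated mice given saline on both measures, with similar swimming speeds across all three groups.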